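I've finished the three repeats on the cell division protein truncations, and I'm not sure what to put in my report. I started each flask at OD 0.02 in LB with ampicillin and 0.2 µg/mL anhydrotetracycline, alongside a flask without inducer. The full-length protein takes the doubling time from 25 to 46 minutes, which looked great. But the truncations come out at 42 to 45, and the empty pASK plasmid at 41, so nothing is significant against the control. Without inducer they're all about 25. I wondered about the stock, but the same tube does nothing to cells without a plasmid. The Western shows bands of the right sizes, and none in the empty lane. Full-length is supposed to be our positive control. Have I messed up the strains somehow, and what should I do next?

Your strains are probably fine, as the Western argues against a mix-up. The likeliest problem is timing. Inducing at inoculation can slow cells carrying even empty pASK while sparing plasmid-free cells, and this can hide your protein's effect.

1. Grow empty vector and full-length to OD 0.5, split, and add 200 ng/mL inducer or solvent. Read every 30 minutes, diluting dense samples. Growth soon stops being exponential, so compare doublings over two hours, log2(final OD / OD at induction).
2. Check that the induced and uninduced empty vector curves overlap. If not, try 5, 10, 20 and 50 ng/mL. Also try 200 ng/mL without ampicillin, and omit it during these short assays if growth recovers.
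3. Examine the cells under a microscope after two hours. Filaments keep adding to OD, so a division block can be obvious even when growth curves match.
4. Repeat the truncations under your chosen conditions, with cell lengths and a Western. If neither readout separates the controls at any dose, move to a lower-copy vector or pBAD.

In your report, show all the doubling times with their spread, plus the blot. You could write: "Induction at inoculation slowed all plasmid-bearing strains, including the empty vector control. The proteins were expressed, but none, including full-length, differed significantly from that control, so these conditions cannot establish whether the truncations retain activity."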